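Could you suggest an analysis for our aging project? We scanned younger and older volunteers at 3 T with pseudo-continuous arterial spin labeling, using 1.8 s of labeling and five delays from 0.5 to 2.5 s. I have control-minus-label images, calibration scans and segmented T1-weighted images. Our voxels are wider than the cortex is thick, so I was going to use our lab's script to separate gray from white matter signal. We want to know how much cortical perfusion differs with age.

Each difference voxel sums labeled water in gray matter (GM), white matter (WM), arteries and cerebrospinal fluid (CSF). Label reaching CSF lingers because T1 there is about 4.3 s. Your script would credit it mostly to GM, inflating cortical signal by roughly 10%, and choroid plexus signal by roughly 30%, even at ordinary delays. Older brains have more CSF, so this could distort your comparison.

1. Resample all three tissue fractions, p, onto the perfusion grid.
2. Fit each voxel with the Buxton model plus an arterial component, then subtract that component.
3. At every delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 in-plane neighborhoods. Each m is a pure compartment signal.
4. Fit the kinetic model to mGM across delays, calibrate, and compare ages.

Do not report mCSF as blood–CSF exchange, since it retains arterial signal even after subtraction.

The accuracy gain is established only in simplified simulations, so rerun without CSF as a check. Including it should lower estimates chiefly beside sulci and ventricles.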